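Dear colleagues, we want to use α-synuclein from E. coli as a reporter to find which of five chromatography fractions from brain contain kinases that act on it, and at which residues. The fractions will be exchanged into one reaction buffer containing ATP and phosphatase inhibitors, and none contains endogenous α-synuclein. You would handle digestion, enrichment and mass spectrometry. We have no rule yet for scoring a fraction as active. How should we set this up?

Loss of signal to brain phosphatases is what most people ask about, and your inhibitors provide for that. We would focus on the reporter, because it goes into every tube and is expected to stay silent unless acted on. If a shared ingredient occasionally gives the readout by itself, a screen produces scattered positives that seem to belong to whichever samples they fall in.

α-Synuclein expressed in bacteria can behave like this, yielding identifiable phosphosites in some runs with nothing but ATP added. Nobody has pinned down why, though host phosphorylation, contaminating kinases and carryover are all plausible. Scoring by detection alone could make inactive fractions look active, each apparently with its own specificity, and set you purifying an enzyme that is not there. The picture differs from one laboratory to another, so we should establish how your batch behaves.

Please use a single reporter batch for three reactions per fraction, plus at least three containing reporter, ATP and the same buffer without any fraction. We will add β-casein to every tube before digestion, process them all identically, inject the controls first and run blanks between fractions. You will receive detection counts and normalised peak areas for each site in each run, including runs where it was not identified. Score a fraction as active at a residue only when that signal reproducibly exceeds the reporter-plus-ATP controls by more than the replicate scatter.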